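Adult C. elegans keep crawling in a gel that looks solid enough to hold them for imaging without anesthetic. In 30% Pluronic F127 near 25°C, an uncompressed adult's mid-body moves roughly 100 µm in five seconds, and compression with 40 µm spacers still leaves about 25 µm. Simply embedding adults, or squeezing them gently to spare them, therefore blurs fine features and misaligns image stacks. Flattening them in the gel with 30 µm spacers, to half their diameter or slightly less, cuts mid-body and tail motion to 1–2 µm per five seconds. Friction against the glass is the likely reason, although flattening might instead hinder bending or suppress crawling through touch sensing.

1. For adults 60–80 µm wide, use 30 µm polystyrene beads as spacers in 30% w/v F127. Use both, because the same gap in buffer leaves about 10 µm of motion at mid-body and over 100 µm at the head and tail. Do not simply squeeze as hard as possible, since adults burst with 15 µm beads.

2. Keep the suspension liquid at 4°C. Put the worms in 10 µL of buffer on a slide, and apply the suspension around the drop and on a coverslip. Within two minutes, press the coverslip evenly down onto a single layer of beads, then let the gel set at room temperature.

3. Results differ between labs, including on whether gel alone holds worms, so check your setup. Take a short time-lapse of adults in gel with and without 30 µm compression, and compare your target's movement during one acquisition with the smallest feature you need to resolve. Do not substitute net burrowing speed (gel depth divided by crossing time), which can be roughly ten times lower than crawling speed even when worms move mostly forward.

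4. Keep sessions short, then free the worms by lifting the coverslip and dissolving the gel in buffer. Adults tolerate ten minutes well, whereas an hour slows their later thrashing in liquid by about a fifth.

The fix is partial. The tapered front 50 µm of the head largely escapes compression and still swings tens of microns, and internal structures shift a few microns. Whether neuronal function stays normal isn't established, nor is the right gap for thinner or thicker adults. Gel alone is fine for single snapshots too brief to blur. It also appears to hold larvae, although uncompressed animals can roll during fluorescence imaging. For detailed imaging of ordinary adults, start with gel plus 30 µm spacers and a short session, and expect a nearly still body with a moving nose.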